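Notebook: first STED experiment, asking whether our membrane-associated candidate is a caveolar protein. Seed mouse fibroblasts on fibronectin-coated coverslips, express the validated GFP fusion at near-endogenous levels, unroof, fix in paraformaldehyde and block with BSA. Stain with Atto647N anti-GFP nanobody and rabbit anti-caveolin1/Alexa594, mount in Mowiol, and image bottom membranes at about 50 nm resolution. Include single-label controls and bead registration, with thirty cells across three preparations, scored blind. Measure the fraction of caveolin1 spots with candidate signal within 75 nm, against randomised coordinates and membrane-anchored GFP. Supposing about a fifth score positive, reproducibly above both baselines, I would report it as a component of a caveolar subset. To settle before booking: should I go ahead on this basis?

Picture where our candidate sits just before fixation. Its cell has been torn open, the cytosol has washed away, and it remains on a sheet crowded with caveolae, actin and clathrin lattices. A loosely bound protein could leave during that interval, but this would mainly cost us signal, so it hardly explains a reproducible positive. Near-endogenous expression of a validated fusion makes overflow onto the wrong structures less worrying. Single-label controls and beads address bleed-through and channel offset.

Now let's draw the distances. A caveola is roughly 60 to 80 nm across, so a 75 nm radius reaches well beyond its edge. Primary and secondary antibodies add roughly 10 to 20 nm of uncertainty, and we resolve about 50 nm. A molecule on an adjacent actin filament or the rim of a clathrin lattice could therefore score just like one in the caveolar coat. Nor is every caveolin1 spot a caveola, since caveolin also forms smaller scaffolds and can remain after the coat disassembles.

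Do our baselines separate these possibilities? Randomised coordinates test chance overlap, and membrane-anchored GFP tests general membrane occupancy. Neither mimics a protein concentrated on a neighbouring structure. Caveolae gather along actin, so an actin-associated candidate could beat both baselines in every preparation without ever joining a caveola. A fifth scoring positive fits that picture as comfortably as it fits a true subset. Adding cavin1 would help identify caveolae, but would still leave us unsure which structure carries the candidate.

I would book the imaging with one change: make the component claim depend on correlating STED with platinum replica electron microscopy of the same unroofed sheets, prepared for that purpose without Mowiol. Until then, we should report enrichment near a subset of caveolin1 spots. I am confident that these measurements risk mistaking a neighbour for a component, although the candidate may well prove caveolar.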